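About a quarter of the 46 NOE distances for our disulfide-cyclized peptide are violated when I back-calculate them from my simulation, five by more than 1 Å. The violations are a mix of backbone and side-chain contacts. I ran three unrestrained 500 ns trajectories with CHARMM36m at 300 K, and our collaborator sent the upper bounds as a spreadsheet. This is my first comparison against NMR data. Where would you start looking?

I'd start with how the distances were calculated, since averaging and proton matching can easily produce this many violations. Work through these in order:

1. Check the averaging. For each pair, average r^-6 over all equilibrated frames, then take that to the power of -1/6. A plain mean overestimates NOE distances in a flexible peptide, because close approaches dominate the signal. Count only distances above the upper bound, and make the molecule whole across periodic boundaries first.

2. Check what the spreadsheet means. Ask your collaborator how the bounds were calibrated, which protons are stereospecifically assigned, and whether pseudoatom corrections are included. Treat methyls, methylenes and aromatic protons by their convention: summing rather than averaging over a methyl changes the distance by about 17%. Check names too, since CHARMM's HB1/HB2 differ from the usual NMR HB2/HB3.

3. Test the sampling. Calculate violations for each run separately, then pooled. Different violations between runs, or few transitions in backbone and disulfide torsions, suggest incomplete sampling. The disulfide can stay near either +90 or -90 degrees for a long time. REST2 from different starting conformers would be my next run in that case.

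4. Match the sample. Confirm that the disulfide is actually bonded in the topology, and that termini, protonation, proline isomers, solvent and temperature match the experiment.

5. Consider the force field last. If converged runs violate the same well-assigned contacts, try ff19SB with OPC water. If you mainly need a structural model, use time-averaged NOE restraints and validate against data you left out.

The quickest diagnostic is to plot distance against time for the five worst pairs. Contacts that form occasionally suggest wrong populations, while those that never form suggest a missing conformer or a misassignment, so ask your collaborator to check those peaks for overlap and spin diffusion. A few violations below about 0.5 Å are normal for unrestrained MD. Persistent ones above 1 Å between residues far apart in sequence matter most.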